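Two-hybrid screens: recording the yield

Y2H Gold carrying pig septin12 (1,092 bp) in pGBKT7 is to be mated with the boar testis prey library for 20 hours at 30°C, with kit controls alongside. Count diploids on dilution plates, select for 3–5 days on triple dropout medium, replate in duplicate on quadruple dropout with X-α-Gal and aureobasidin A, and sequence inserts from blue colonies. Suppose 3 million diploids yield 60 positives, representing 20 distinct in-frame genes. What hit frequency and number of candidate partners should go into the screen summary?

Let's ask what, besides an interaction, could give us a blue colony. We start with the bait, since septin12 fused to the Gal4 DNA-binding domain might activate the reporters alone. But every diploid carries that bait. Activation strong enough to pass our final plates would give widespread growth, and we have only 60 positives among 3 million. Weak activation might let a few through, so bait plus empty prey vector belongs in the follow-up, but it is unlikely to explain this yield.

Next we take the media and handling. Carried-over nutrients and leaky HIS3 expression can support small colonies on triple dropout. Replating dilutes those nutrients and adds adenine selection and aureobasidin, while X-α-Gal reports a further gene. An escape from one selection would rarely pass the others, and neither the substrate nor its solvent should activate them.

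Finally, our 20-hour mating allows some diploids to divide, and the library already contains repeated clones. We therefore cannot call all 60 colonies independent discoveries. Collapsing them by gene handles that, and the duplicate plates do not double our count.

So we record 60 positives from 3 million diploids screened, a hit frequency of 2 × 10⁻⁵, or 0.002%, or one in 50,000. We list 20 distinct in-frame candidate partners, averaging three isolates each. They remain candidates until the rescued prey plasmids are retested against septin12 and empty bait vector.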